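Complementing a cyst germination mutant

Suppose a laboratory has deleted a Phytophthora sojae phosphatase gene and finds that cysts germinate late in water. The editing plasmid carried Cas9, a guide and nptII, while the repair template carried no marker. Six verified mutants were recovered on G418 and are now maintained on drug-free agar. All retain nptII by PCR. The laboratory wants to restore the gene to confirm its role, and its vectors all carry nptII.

It is tempting to abandon G418, expecting the old nptII to reactivate or to silence the incoming copy. Yet a fully silent recipient can be selected again with negligible background, because fresh nptII still confers resistance. The real danger is partial silencing, which lets many protoplasts form colonies without new DNA. Success therefore depends chiefly on choosing a recipient that has lost all resistance and detectable transcript, whether or not the DNA remains.

1. Passage several mutants without G418. Begin soon after isolation, when resistance is most readily lost.
2. Plate them on 50 μg/ml G418 with wild type and a resistant line. Even weak growth disqualifies a candidate.
3. Verify by RT-PCR that nptII transcript is undetectable. Actin must amplify from each sample, and nptII from the resistant line.
4. Regenerate protoplasts without plasmid. Accept the line only if it recovers well without drug and forms no colonies on G418. If it fails, take another, or passage it further and retest.
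5. Introduce the complementing construct and fresh nptII plasmid, again selecting at 50 μg/ml. Protect the original guide sites with synonymous changes, because the first Cas9 and guide may persist.
6. Provided the no-plasmid plates stay empty, purify colonies through single zoospores and genotype them. Only some will have the intended replacement.
7. Before timing germination, compare phosphatase transcript with wild type at its normal stage of expression. Correct insertions can be silent, even in recipients never transformed before.

Use a first batch to plan the full screen: colonies needed = lines wanted / (fraction correctly edited × fraction of those expressing).

Choose another selection, such as oxathiapiprolin, if background persists or if nptII itself replaced the target gene. Experience is limited to very few recipients of one strain, and efficiency per protoplast may differ from wild type, so put every new recipient through steps 2 to 4.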